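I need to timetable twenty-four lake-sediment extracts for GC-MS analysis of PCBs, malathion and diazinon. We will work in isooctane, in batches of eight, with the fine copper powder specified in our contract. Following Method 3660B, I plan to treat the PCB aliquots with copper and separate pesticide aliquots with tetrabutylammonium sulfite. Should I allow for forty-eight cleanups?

Half this workload comes from a published warning, and warnings can mislead when moved to a material unlike the one they describe. That happens with coarse, acid-activated, well-rinsed copper granules, which return about 80–90% of these pesticides from solvent, probably because they expose less metal. People who expect powder's losses from granules can split samples for nothing.

But that mistake requires a mismatch, and I have none. My copper is fine powder, exactly what the warning concerns, so the granule recoveries give me no reason to relax it. I'll keep the pesticide aliquots on sulfite and book forty-eight cleanups in three paired batches, with our normal controls.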